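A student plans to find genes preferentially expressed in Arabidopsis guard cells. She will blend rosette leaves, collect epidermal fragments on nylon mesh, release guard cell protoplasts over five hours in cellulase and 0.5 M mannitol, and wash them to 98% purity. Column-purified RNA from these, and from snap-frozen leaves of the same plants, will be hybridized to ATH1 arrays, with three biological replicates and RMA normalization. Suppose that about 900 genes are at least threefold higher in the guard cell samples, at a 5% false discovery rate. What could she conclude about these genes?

If this list proved misleading despite high purity, agreeing replicates and clean arrays, the fault would lie in something done reproducibly to only one side of the comparison. Normalization and the false discovery rate cannot detect such a difference, and purity establishes the identity of the cells without revealing their state. Working backwards leads to the digestion. The leaves are frozen in seconds, whereas the guard cells are blended and then spend five hours alive in 0.5 M mannitol, losing their walls while exposed to wall fragments and fungal enzyme preparations.

To matter, this treatment would have to raise many transcripts threefold, which is very likely. Wounding, osmotic stress and elicitors change plant transcription within minutes to an hour, often by tenfold or more, and guard cells are particularly responsive to water stress and microbial signals. Abscisic acid, jasmonate, defence and general stress genes could therefore pass the threshold in every replicate without being enriched in the intact leaf's guard cells. As a rough estimate, they could account for a hundred or more entries, although this design cannot measure the fraction.

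Contamination is a much smaller concern. Mesophyll already dominates the leaf reference, so a 2% carryover would mainly dilute real differences.

She could conclude only that these 900 genes are more highly expressed in isolated guard cell protoplasts than in untreated leaves. The list will probably mix true guard cell genes, such as KAT1, with genes induced by isolation, and discarding stress genes by annotation would also remove genuine stomatal ones. She should include transcription inhibitors such as actinomycin D and cordycepin from blending onwards, shorten the digestion, and compare with mesophyll protoplasts treated alike. Because inhibitors do not prevent RNA decay, important candidates still need confirmation in intact tissue, using promoter reporters or guard cells dissected from rapidly frozen leaves.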